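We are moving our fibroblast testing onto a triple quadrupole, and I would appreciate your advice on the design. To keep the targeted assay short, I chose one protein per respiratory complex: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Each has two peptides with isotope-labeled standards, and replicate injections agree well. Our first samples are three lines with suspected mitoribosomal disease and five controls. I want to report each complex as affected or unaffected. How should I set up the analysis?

Widen the complex IV panel before you run the patients. With a faulty mitoribosome, cells can retain a normal amount of MT-CO2 while losing other complex IV subunits and enzyme activity. Your instrument would measure that amount precisely, and you could still label a combined deficiency as isolated complex I disease.

1. Add peptides for nuclear-encoded COX4, listed as COX4I1, and several further subunits, such as COX5A, COX5B and COX6B1. Retain MT-CO2, since a decrease is meaningful. Exclude COX4 from any normalization set.
2. Grow parallel pellets for respiratory chain enzyme assays on every line, including those with normal MT-CO2. These first two changes matter most.
3. Analyze independent cultures and compute log2(patient/control mean) for each protein. Display the values by complex, with the spread of your five controls.
4. If time permits, acquire untargeted whole-cell data too, and plot all OXPHOS and mitoribosomal proteins in their groups. Expect complex II to be maintained. A modest shift across complex III may emerge that one marker would miss, and both ribosomal subunits can decline when the defect is in the large one.
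5. Report abundance and function separately. Enter "reduced abundance" if COX4, MT-CO2 or the subunit group is reproducibly under the control range. Enter "deficient" if activity is under the laboratory's reference range. Reserve "unaffected in fibroblasts" for normal activity with several normal subunits. Normal MT-CO2 by itself earns "undetermined" and does not imply a benign or mild variant.
6. To link a deficit to the gene, give patient and control cells wild-type cDNA or control vector, then compare patient/control ratios within each vector. Only the cDNA should help. Measure uncoupled respiration as well, since basal respiration may barely respond.

This advice rests mainly on one patient's cells, and COX4 is not established as the better marker in every disorder. Compare each marker with activity as your own samples accumulate.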